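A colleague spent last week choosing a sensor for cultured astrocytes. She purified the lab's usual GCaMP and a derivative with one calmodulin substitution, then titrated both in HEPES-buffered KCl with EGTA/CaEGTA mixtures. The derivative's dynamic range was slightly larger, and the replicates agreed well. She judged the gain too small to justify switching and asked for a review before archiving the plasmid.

Most people would first correct both ranges for resting calcium, using the fitted affinities. That cannot settle this choice, because every input was measured without magnesium. At millimolar concentrations, Mg²⁺ can make a calcium-free GCaMP several times brighter while its saturated output stays put. A lone substitution can strengthen or weaken that response, so her small gap could widen greatly or disappear in cytosol.

She should keep the plasmid and repeat both endpoints at equal protein concentration and cytosolic pH, with and without 1 mM free Mg²⁺ after accounting for chelation. For each protein, M is the calcium-free signal with magnesium divided by that without. If saturation is unaffected, the relevant range is her original range divided by M. An M of three, for instance, would leave a third of the range.

She should rank on those values, check them across 0.5–2 mM, and inspect peak brightness separately. Any resting-calcium correction needs affinities refitted with magnesium. Gains do not reliably carry between cell types, so the final comparison belongs in astrocytes, using ATP and ionomycin.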